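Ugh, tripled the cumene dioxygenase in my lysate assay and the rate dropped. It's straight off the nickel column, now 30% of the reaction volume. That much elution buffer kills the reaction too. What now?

Exchange the buffer, since your control shows that it inhibits. Imidazole is the likeliest culprit, followed by salt.

1. Run the enzyme through a desalting column into cold assay buffer with 5 to 10% glycerol. Dialysis also works, but gives the iron longer to escape.
2. Remeasure protein and repeat the titration, keeping lysate and total added buffer constant.
3. If activity stays low, add 50 to 100 µM fresh ferrous ammonium sulfate, since purification can strip the active-site iron. If it plateaus, add more lysate to supply ferredoxin and reductase.

For results today, return to your original 10% addition, or spin-concentrate the enzyme so that you add less buffer. In future, desalt straight after elution and freeze single-use aliquots.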